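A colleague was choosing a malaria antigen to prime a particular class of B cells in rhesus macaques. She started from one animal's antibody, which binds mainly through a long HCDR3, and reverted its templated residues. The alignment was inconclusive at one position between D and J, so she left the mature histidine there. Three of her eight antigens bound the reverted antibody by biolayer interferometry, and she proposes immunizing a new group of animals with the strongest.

The ranking should wait until that histidine has been checked. The new animals will make their own junctions, and a residue retained from a mature antibody may make a weak antigen look adequate. A better alignment would only describe the original animal's recombination event.

She should obtain deep heavy-chain repertoires from several unexposed macaques, since macaques are the intended recipients. Her search pattern should run from the reverted D motif to the J-encoded end of HCDR3, with spacing preserved, a wildcard replacing the histidine, and no constraint on the V-D junction. She should begin at her antibody's loop length and widen the range if matches are scarce.

Counting each clonotype once per animal, she should divide each residue's count by all matches and adopt the most frequent, even if neither the mature antibody nor the D gene has it. Then she should repeat the binding screen on all eight antigens.

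Support for this approach is narrow and comes from human sequences. She should confirm that the winner survives dropping any one animal, and test promising antigens against varied natural macaque junctions.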